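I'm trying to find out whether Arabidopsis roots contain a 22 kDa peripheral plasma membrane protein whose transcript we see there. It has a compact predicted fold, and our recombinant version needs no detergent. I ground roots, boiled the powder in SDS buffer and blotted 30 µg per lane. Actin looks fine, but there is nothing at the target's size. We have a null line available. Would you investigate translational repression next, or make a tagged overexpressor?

I would first find out whether the band appears when you leave out the boiling. Having a compact fold and needing no detergent do not guarantee that a membrane-associated protein will remain detectable after heating in SDS. Any such loss makes expression look lower than it is, and actin can look perfect all the while. Support for this comes from a single bacterial protein, with no established mechanism, so treat it as something to test in your roots.

Begin with fresh wild-type and null roots. Grind them frozen, then sonicate on ice in buffer containing protease inhibitors. You need thorough disruption and good inhibition because you can no longer count on heat for either.

Add reducing Laemmli buffer and make matched aliquots from each extract. Let one stand at room temperature for 10–15 minutes, and put the other at 95 °C for 5 minutes. If lanes allow, include one kept at 37 °C for 10 minutes. These are simply conventional places to start. Put recombinant protein through the same treatments, and load everything promptly on one gel, with equal amounts in the paired lanes. Taking the pairs from the same extract is what lets you attribute a difference to temperature.

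Inspect the whole lane, as incompletely unfolded protein may not run at 22 kDa. The band you want is the one missing from the null line. If it shows only in the unheated aliquot, your earlier preparation hid it. Continue with whichever treatment shows it best, staying with boiling if there is no difference.

If nothing specific appears, blot an unboiled root membrane fraction, and spike a dilution series of recombinant protein into unboiled extract to learn how little you could see. Describe the protein as undetected at that limit, which does not demonstrate repression. An overexpressor might give more signal, but it cannot establish native expression, and excess protein may spill into the soluble fraction.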